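Does the bacterial colony with the widest halo make the strongest surfactant? Mist a plate with oil and the halos are easy to rank, but their width also reflects how far the molecules travel. A strain with a modest halo can yield the most active extract, probably because its poorly soluble peptides stay close to home.

Now take an evolutionary tree of proteins. We read a well-supported group as a family. Yet slowly changing sequences can cluster without being close kin, probably because faster lineages attract each other and leave them behind. Mobility passes for potency, and slowness for kinship: each measure answers to something besides its advertised property.

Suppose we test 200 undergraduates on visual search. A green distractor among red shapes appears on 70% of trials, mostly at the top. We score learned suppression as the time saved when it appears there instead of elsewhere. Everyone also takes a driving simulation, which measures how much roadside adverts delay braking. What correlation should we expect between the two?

Ask first what else could make a saving large. Savings tend to grow with the original expense, so those who pay most can look the thriftiest. Our expense is attentional capture, and it enters the score as mobility enters the halo. Expect suppression and capture to correlate at roughly .5. If capture correlates .3 with braking delay, that alone could give about +.15. We would announce that better learners are worse drivers, although learning might have nothing to do with it.

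Unlike the true tree, capture is within easy reach. Subtract distractor-absent response time from rare-location time, using different rare-location trials from those in the suppression score. Then report the braking correlation with and without adjustment for capture.

Neither analogy tells you one further fact: a few extreme participants can prop up this score's reliability. So plot odd-trial against even-trial scores, flag bivariate outliers by a preset rule, and recompute reliability and the correlations without them before attributing anything to learning.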